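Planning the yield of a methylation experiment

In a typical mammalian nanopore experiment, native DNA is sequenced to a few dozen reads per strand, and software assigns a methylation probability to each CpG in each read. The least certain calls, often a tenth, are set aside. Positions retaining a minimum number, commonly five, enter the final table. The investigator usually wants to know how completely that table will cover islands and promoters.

The telling detail is that a confidence filter precedes the minimum count. Confidence varies by site, so some positions lose nearly all their calls while most lose few. Random thinning predicts under 1% extra dropout at 36x, but a safer allowance for islands is about 10%, on top of ordinary coverage gaps. This allowance rests on narrow evidence and should be replaced by a pilot measurement.

1. Apply one threshold to the whole genome, treating strands as the final analysis will.
2. Record each site's total calls, N, and accepted calls, V.
3. For minimum k, divide count(N ≥ k and V < k) by all sites in the category. Report N < k separately.
4. Use islands, GC bins, and promoters divided at an observed-to-expected CpG ratio of 0.6 as the categories.
5. Base power calculations on the observed V.

Unmethylated positions appear most vulnerable, so averages of the remainder may run high. Deeper sequencing may recover little. Where the losses matter, test a looser threshold or another caller against bisulfite measurements.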